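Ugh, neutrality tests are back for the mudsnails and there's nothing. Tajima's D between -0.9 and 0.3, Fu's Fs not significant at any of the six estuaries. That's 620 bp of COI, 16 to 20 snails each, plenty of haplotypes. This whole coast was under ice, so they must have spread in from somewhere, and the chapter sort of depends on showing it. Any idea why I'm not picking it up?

My best bet is that they did spread in, but without the severe bottleneck these tests detect best. D and Fs respond to an excess of rare, new variants. At 1 to 2% per lineage per million years, 620 bp gains only 0.1 to 0.2 mutations per lineage in 15,000 years, so most of your haplotypes probably predate the ice retreat.

I'd consider three explanations, and a haplotype network of all six estuaries, coloured by site, is the quickest way to separate them.

1. Colonists arrived in large numbers, bringing old diversity with them. Expect several common haplotypes shared among estuaries, with no dominant star. Add published COI from unglaciated coasts and test whether yours are a subset of that diversity.
2. They came from more than one refuge. Mixing divergent lineages pushes D and Fs upwards, cancelling the signal of growth. Look for clusters separated by several steps and a second mismatch peak, then test each lineage separately. Two successive expansions from one source may also leave two peaks and nonsignificant tests, so check whether the clusters map to different regions before inferring separate refuges. BLAST any very distant cluster, since mudsnails are easily misidentified.
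3. Your samples are too small. With 16 to 20 snails, modest growth is easily missed, and local samples can hide a range expansion. Expect many singletons around common haplotypes. If ΦST is low, pool the estuaries, rerun Fs and add R2 in DnaSP, which performs well with small samples. Remember that Fs needs p below 0.02 for a 5% test.

The chapter is safer than it feels. The ice already establishes that they colonised, so you can ask where from and by how many routes. Compare rarefied haplotype richness and private haplotypes with likely source populations, and look for diversity declining along the coast. Report the neutrality tests as they stand, since they don't demonstrate a stable population.

If published coverage is thin, sequencing about 20 snails from each of two or three unglaciated sites will help more than enlarging your current samples. Should COI still be uninformative, ddRAD SNPs are the fallback.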